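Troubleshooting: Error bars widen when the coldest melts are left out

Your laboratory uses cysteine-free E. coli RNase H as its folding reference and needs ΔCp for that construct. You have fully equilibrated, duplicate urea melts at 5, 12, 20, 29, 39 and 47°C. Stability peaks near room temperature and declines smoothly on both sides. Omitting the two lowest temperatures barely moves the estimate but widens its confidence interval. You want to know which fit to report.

Report the fit to all six temperatures. Trimming is warranted when cold values depart systematically from the curve, as in wild-type RNase H, whose cysteine-dependent plateau below 15°C drags ΔCp down. Your construct lacks that cysteine, its stability keeps falling in the cold, and the estimate is insensitive to the cutoff.

The interval widens simply because cold measurements strongly constrain curvature. Run the ordinary Gibbs-Helmholtz fit, look over the residuals, and bootstrap within temperatures. Label the result as the value for the cysteine-free protein.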